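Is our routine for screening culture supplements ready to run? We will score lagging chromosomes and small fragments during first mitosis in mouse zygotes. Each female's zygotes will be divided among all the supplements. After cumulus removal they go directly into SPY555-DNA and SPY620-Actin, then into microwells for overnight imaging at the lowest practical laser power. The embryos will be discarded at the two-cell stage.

Most people would ask about variation between mothers, but dividing each female's zygotes among the supplements takes care of that.

My concern is that you are seeking very faint objects in a specimen stained through its outer covering. It is easy to assume that a porous layer makes no difference to a small probe, but porosity doesn't guarantee strong labeling. When labeling is weak, the smallest objects vanish first, while large ones still look reassuring.

Your zygotes keep their zona, and your faint objects are the fragments. You could see every metaphase plate, undercount the errors, and pass a harmful supplement as safe.

I would change one step first. Mouse zygotes reportedly label much more strongly with these two dyes when the zona has been removed. This rests on one laboratory's qualitative experience and the reason is unknown, but it is worth trying before more dye or light, either of which can perturb division.

Dissolve the zona in acid Tyrode's while watching, retrieve the zygotes at once, and wash through several drops of KSOM. Stain for 1.5 hours at 37°C in humidified 5% CO₂ without oil, using the DNA dye at 1:1,000 and the actin dye at 1:2,000. Include unstained intact and zona-free controls to reveal any harm from the acid or imaging. Treat every supplement group alike, and fix the exposure on zona-free pilots, since a setting from intact ones may saturate.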